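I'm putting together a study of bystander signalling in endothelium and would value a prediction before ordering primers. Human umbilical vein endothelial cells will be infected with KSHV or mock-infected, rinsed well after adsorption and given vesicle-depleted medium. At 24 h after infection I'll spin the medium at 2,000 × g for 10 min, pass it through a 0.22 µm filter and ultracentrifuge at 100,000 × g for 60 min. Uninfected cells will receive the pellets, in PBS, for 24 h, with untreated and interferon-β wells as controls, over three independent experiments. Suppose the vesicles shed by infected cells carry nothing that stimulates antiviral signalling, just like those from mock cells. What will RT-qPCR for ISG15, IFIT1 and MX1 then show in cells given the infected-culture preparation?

For inert vesicles to give a false positive while untreated and interferon-β wells behave properly, something else from the infected culture would have to reach the pellet. The step those controls cannot see is the isolation, and the obvious passenger is virus. KSHV particles are roughly 150–200 nm across, so some could pass the filter and would sediment at 100,000 × g.

There must, however, be enough virus to matter. KSHV mainly establishes latency in these cells, and 24 h is too early for appreciable progeny release. That leaves inoculum surviving thorough rinsing, further reduced by uptake and filtration. Clear induction would probably require exposure of a substantial share of recipients, particularly with a virus that dampens interferon responses, whereas the likely carryover is a small fraction of the original dose. An exceptionally heavy inoculum or pooling many donor dishes onto few recipients would narrow that margin.

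Secreted interferon is another possible passenger, but it does not sediment under these conditions. Roughly tens of microlitres left from tens of millilitres would carry about a thousandth of the total, probably too little given the modest output expected from these cultures.

ISG15, IFIT1 and MX1 should therefore stay near baseline, about the same as with the mock preparation and close to untreated cells, while interferon-β induces all three strongly. If a rise does appear, testing the pellet for DNase-resistant KSHV DNA and staining recipients for LANA would help assess carryover before crediting the vesicles.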